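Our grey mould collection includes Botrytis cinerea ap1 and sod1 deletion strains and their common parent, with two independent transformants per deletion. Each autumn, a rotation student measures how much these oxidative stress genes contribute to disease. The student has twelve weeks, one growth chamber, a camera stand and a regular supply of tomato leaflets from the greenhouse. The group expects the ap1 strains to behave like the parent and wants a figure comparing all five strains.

Sow bean, Nicotiana benthamiana and Arabidopsis in week one. Picked tomato leaflets can make impaired strains look healthy, and ap1 mutants can be attenuated elsewhere despite their reputation.

1. Check germination and growth without stress, and watch that paired transformants agree. Otherwise, poor infection may reflect general unfitness or a stray mutation.
2. Prepare 100,000 ungerminated conidia/mL. Six hours of pregermination makes spores considerably more tolerant of oxidants.
3. Put all five strains on attached leaves of the three sown hosts and on tomato on the same day. This is the essential step. Even Arabidopsis alone is insufficient, since it can miss the ap1 defect. Complete three runs, each with five plants per host and at least three inoculations per plant and strain.
4. Match delivery to the leaf. Bean and tomato take 20 µL drops in Gamborg's B5 plus 25 mM glucose. Arabidopsis takes B5 plus 50 mM glucose and 0.3% agar. N. benthamiana takes spore-bearing water-agar plugs over 10 µL of bean medium.
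5. Photograph after 48–60 hours. Calculate (infected area − droplet area) / parent's mean corrected area for that host and run, which removes baseline differences. Report lesion frequency to capture failed infections.
6. Model size with strain, host and strain × host, allowing for run and plant. A supported interaction calls for one figure panel per host. Restrict "dispensable" to the assays performed.
7. Test the role of the plant's burst on wild-type and RBOHD activation-impaired Arabidopsis, avoiding the knockout's growth and hormone changes. Divide the mutant/parent ratio on impaired plants by that on wild type, which allows for the parent's own small gain. Give a confidence interval. A value above one supports preferential rescue, but expect incomplete recovery.

Why tomato conceals defects is unresolved, and the host ranking has limited support. Before crediting species, compare picked and attached leaves of one species. New cultivars or gene classes need a fresh pilot.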